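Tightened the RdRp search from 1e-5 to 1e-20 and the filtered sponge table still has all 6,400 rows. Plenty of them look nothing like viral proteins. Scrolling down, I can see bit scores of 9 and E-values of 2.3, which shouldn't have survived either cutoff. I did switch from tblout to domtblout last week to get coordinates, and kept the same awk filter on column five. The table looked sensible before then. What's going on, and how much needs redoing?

Your awk filter is reading the wrong column. In tblout, column five is the full-sequence E-value, but in domtblout it is the query accession. That is often just a hyphen, which awk either compares as text or converts to zero if you force a number, so every row can pass both cutoffs. The search itself should be fine, and you only need to redo the filtering and whatever used that table since the switch.

1. Go back to the raw domtblout. The full-sequence E-value is now column 7, and the independent domain E-value is column 13. Since you are extracting domains, filter on 13: `awk '!/^#/ && ($13+0) <= 1e-5' hits.domtblout > filtered.txt`. Use column 7 instead to reproduce your earlier criterion.

2. Return to 1e-5. Tightening it never addressed the problem, and 1e-20 would discard divergent RdRps that you probably want from a sponge.

3. Check the result with `sort -g -k13,13 filtered.txt | tail`, which shows the worst surviving domain E-values. If you have an old tblout from the same input and settings, filtering the new file on column 7 should recover essentially the same protein IDs.

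4. Count unique proteins, because domtblout has one row per domain and a protein can hit several profiles. Protein IDs are in column 1 for hmmsearch and column 4 for hmmscan. Keep the best-scoring hit for each, but look for polymerases split into adjacent matches before extracting them. The envelope coordinates are in columns 20 and 21, in amino acids.

5. Regenerate any sequence sets, alignments, trees and counts made from the faulty table. Results from before the format change are unaffected.

You only need to rerun HMMER if neither the raw output nor a table with all its columns survives. If convincing scores still turn up on nonviral-looking proteins, search those against nr, as reverse transcriptases can match RdRp profiles.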